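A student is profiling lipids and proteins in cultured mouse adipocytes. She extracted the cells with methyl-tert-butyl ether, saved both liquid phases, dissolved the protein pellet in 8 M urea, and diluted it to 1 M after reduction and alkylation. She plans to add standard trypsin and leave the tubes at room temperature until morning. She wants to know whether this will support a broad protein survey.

Identifying a protein requires trypsin to reach it and release peptides, whereas missed cleavages are counted only among peptides recovered. Inaccessible protein could therefore lower identifications without spoiling cleavage scores. This may explain why butanol/acetonitrile aggregates on silica beads yield roughly a quarter more proteins with rapid trypsin at 60 °C than with a cleaner-looking, room-temperature overnight digest.

Her protein, however, was dissolved in urea, so it is already accessible, and trypsin tolerates the remaining 1 M. She should digest overnight as planned at 1:50 enzyme:protein, then acidify and desalt.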